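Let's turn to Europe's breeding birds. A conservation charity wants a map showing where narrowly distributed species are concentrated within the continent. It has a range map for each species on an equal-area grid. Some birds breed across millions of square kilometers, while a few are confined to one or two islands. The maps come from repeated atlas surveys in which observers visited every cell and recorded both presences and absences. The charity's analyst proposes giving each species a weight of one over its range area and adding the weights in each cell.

Should we accept that proposal? Ask what a small range means in these data. In a poorly collected group, it often means that somebody caught one specimen and somebody else drew a circle around it. The circle usually understates the range, its reciprocal is enormous, and the collecting site shows up as a hotspot. When many species are mapped that way, we add a large constant to each area, starting near 60,000 km², before taking the reciprocal.

But these observers visited every cell, repeatedly, and wrote down absences. A bird mapped on a single island has been looked for on the neighboring islands and on the mainland. Its small range is a measurement, and it deserves its large weight. Adding a big constant would make it count almost the same as a bird spread along an entire mountain chain, which would blur the very distinction the charity cares about.

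So the analyst is right. Give each species 1/A, where A is its breeding area, sum over the species in each cell, and rank the cells.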